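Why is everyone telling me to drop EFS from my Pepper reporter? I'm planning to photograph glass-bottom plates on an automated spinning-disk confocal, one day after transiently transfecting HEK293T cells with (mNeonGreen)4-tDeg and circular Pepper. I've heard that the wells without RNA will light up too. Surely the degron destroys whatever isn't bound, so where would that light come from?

It comes from reporter that escapes degradation, so a confocal sees it too. In these cells, EFS gives bright fluorescence without Pepper and only about twofold activation. It produces considerably more reporter mRNA than UbC, but how that causes the poor contrast is unsettled. Synthesis may outrun degradation, or a fixed surviving fraction may become visible while limited Pepper caps the activated signal. UbC helps in either case, giving a nearly dark background and roughly tenfold activation. Put your reporter under UbC, and image no-Pepper wells on each plate at identical settings.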